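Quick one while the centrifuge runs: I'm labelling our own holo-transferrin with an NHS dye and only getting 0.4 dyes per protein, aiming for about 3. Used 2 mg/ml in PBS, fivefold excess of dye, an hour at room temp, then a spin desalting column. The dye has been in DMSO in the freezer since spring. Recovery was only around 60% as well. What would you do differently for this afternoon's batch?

Use fresh dye and raise the pH to 8.3. The old stock is my main suspect, since DMSO picks up water and hydrolyses the NHS ester. PBS also slows the reaction because few lysines are deprotonated at pH 7.4, and dilute protein lets hydrolysis compete.

Dissolve the transferrin at 5 to 10 mg/ml in fresh 0.1 M sodium bicarbonate, pH 8.3. If it is already in PBS, concentrate it and add a tenth volume of 1 M bicarbonate. Exchange the buffer first if the stock contains Tris, glycine or ammonium salts, which consume the dye. Make up dry dye at 10 mM in anhydrous DMSO just before use and add an eightfold excess while mixing. That is 10 µl per milligram of transferrin (12.5 nmol), so use at least 100 µl of protein solution. Leave it for an hour at room temperature in the dark.

If you only have the old dye, try small aliquots at tenfold and twentyfold excess in bicarbonate, keeping DMSO at or below about 10%. If both label poorly, save the protein until new dye arrives.

The 60% recovery is probably a column loss, which is common with small, dilute samples. Use a roughly 7 kDa cutoff column equilibrated in PBS, match the load to its specified volume range, apply it to the centre of the resin and add a buffer stacker if recommended. Spin the reaction first, as a coloured pellet would point to precipitation instead, in which case use less dye.

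When calculating the ratio, subtract the dye's contribution at 280 nm and use the holo-transferrin absorbance, roughly 1.4 for 1 mg/ml. Anything from 2 to 4 dyes per protein is fine. If it comes out low, you can relabel it, as you can this morning's batch. Aliquot and dry down leftover dye if you can, or freeze single-use aliquots with desiccant.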